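Flow cytometry with antibody 7-239 is meant to count the receptor Siglec-1 on cells. But the receptor grips sugars on its own cell, which hide it from this antibody, and removing them raises the staining. Any probe can miss a target that is already engaged with something else.

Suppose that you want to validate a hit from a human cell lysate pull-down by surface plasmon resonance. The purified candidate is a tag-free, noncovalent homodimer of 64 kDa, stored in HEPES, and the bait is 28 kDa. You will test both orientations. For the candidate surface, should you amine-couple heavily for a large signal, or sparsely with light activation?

Your candidate also arrives engaged, in this case with a copy of itself. Surfaces in contact are closed to other molecules, so a binding test can read zero with plenty of protein present. The second subunit could obstruct your bait as the sugars obstruct the antibody. A bait that caught free subunits in lysate can fail in both orientations, apparently because its site lies in the dimer interface, and you would discard a real partner. The evidence is one protein pair, so we can't say how often this happens.

We advise sparse coupling. Sugars can be digested, but a subunit has to wash away, which requires that only its partner be tethered. Record the immobilized response and test the intact proteins without acid regeneration. If both orientations are negative, try 10 mM glycine on the candidate surface for 30–60 seconds, stepping from pH 3 toward pH 2 only as far as needed. Back in running buffer, confirm that the immobilized response has halved, then repeat the bait series from 0.05 to 25 µM, with an unrelated analyte to check for stickiness. Drop the hit only if this verified monomer surface is also negative.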